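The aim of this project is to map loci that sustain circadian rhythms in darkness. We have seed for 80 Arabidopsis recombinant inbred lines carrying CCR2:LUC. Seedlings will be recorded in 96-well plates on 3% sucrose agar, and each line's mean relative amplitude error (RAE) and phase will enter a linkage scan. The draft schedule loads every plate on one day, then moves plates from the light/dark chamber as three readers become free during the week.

Scheduling. We will replace the single loading day with staggered sowing and transfer. Extra light/dark cycles in wells can progressively damp rhythms and delay phase by about an hour each over the first few cycles. Queued lines would appear weak and late, obscuring real loci or suggesting false ones. Every batch will therefore entrain on growth plates, enter wells late in the light period at six days old, and start recording that dusk.

Traits. We will fit one common window of at least three cycles by FFT nonlinear least squares and take phase from the second circadian peak. Failed fits will receive an RAE of 1, giving:

line score = (sum of fitted RAEs + number of failures) / total seedlings.

Higher scores mean weaker rhythms. Dropping failures would flatter the weakest lines and shrink the variation we hope to map. Failure percentages will also be reported.

Checks. Because the waiting effect is documented by only one laboratory, we will compare age-matched parental seedlings given zero to three cycles in wells. Mapping plates that miss their start will be resown.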